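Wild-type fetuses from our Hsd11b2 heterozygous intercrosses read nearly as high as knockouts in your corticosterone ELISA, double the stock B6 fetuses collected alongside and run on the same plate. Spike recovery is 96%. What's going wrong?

Probably nothing is wrong with the ELISA, given that recovery and the shared plate. Your wild types have heterozygous mothers and the stock fetuses don't, so my best bet is a maternal effect raising corticosterone throughout the litter. Exposure from null littermates is also possible. Either would cancel out of a littermate comparison, so report both wild-type groups separately.

Collection stress comes next, since corticosterone rises within minutes of disturbing a cage. Compare values with collection order and fetal stage, and assay any saved maternal plasma.

To separate these, cross heterozygous females to wild-type males and vice versa, alongside intercrosses and wild-type pairs, counting each dam as one replicate. Use colony littermates and sample at the same hour, within three minutes of touching the cage. High wild types only in heterozygous mothers indicate maternal genotype, while elevation confined to intercrosses implicates null littermates. If everything stays high, including litters from wild-type pairs, suspect strain background, and check a few samples by LC-MS/MS, because spike recovery doesn't exclude cross-reacting steroids.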